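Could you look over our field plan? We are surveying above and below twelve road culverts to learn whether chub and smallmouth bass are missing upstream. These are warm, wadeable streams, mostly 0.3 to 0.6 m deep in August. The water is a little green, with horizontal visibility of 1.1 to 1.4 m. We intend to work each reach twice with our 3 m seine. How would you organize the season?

Your visibility stays above 1 m, which is enough to make snorkeling the better choice for these open-water fish. Green water makes a net seem safer, but seine detection also falls as clarity declines. Your depths help a snorkeler, whose detection improves up to about 0.4 m, and do nothing for the seine. Snorkeling often yields two to three times as many detections, and each upstream miss could make a passable culvert look like a barrier.

1. Mark reaches of 100 to 200 m on both sides of each culvert.
2. Snorkel upstream in good daylight at about 2 m per minute, with one or two observers in lanes. Walk and scan the shallowest parts.
3. Visit at least twice, recording clarity, depth, velocity and temperature.
4. Seine some reaches after snorkeling, since the supporting evidence covers few species.
5. Fit an occupancy model with culvert side predicting occupancy. Model logit detection using species, method, your four covariates and depth squared, letting species, clarity and depth effects vary by method.
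6. Add visits wherever the miss probability, (1 − p)^k for detection p and k independent visits, remains high.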